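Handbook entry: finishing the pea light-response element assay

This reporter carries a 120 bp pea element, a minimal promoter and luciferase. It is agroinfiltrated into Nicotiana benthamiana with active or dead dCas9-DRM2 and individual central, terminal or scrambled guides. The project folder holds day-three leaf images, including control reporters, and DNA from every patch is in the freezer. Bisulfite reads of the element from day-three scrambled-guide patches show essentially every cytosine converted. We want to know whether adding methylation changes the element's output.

A hasty call based on dimmer targeted patches could credit methylation with an effect of dCas9 binding. Work through the controls first.

1. Check the starting state. A methyltransferase can miss a real dependence when the leaf has already methylated the reporter, and targeted TET1 is then needed to reveal it. Here the cytosines converted, so the element is unmethylated. Proceed with DRM2 in the leaf as usual.

2. Analyze each guide separately, because editing appears to be local and averaging could hide a response.

3. Within each leaf, divide the targeting/scrambled signal ratio for active DRM2 by the same ratio for dead DRM2. This corrects for binding.

4. Test the logarithm of that value against zero across plants, since plants are the independent replicates. A negative logarithm means methylation represses the element, and a positive one means it supports activity.

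5. Confirm that the promoter-only and methylation-independent reporters stayed steady, which shows that the response belongs to the element.

6. Bisulfite sequence the frozen DNA from targeted patches. Unchanged light is informative only if DRM2 actually added methylation.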